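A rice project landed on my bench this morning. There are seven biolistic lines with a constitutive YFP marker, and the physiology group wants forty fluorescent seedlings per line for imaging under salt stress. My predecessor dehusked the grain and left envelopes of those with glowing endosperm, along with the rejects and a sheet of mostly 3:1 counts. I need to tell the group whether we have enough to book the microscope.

What those envelopes establish is expression in endosperm, and the group needs it in seedlings. Bombarded wheat can express in the first and stay dark in the second, even with a constitutive promoter and a clean 3:1 ratio. The loss there is around one in ten overall, but total in some events. Rice may have a different rate, so I should find out line by line before promising anything.

I'll cut thirty selected grains and ten rejects from each line, confirm each endosperm score, and germinate the matching embryo halves. The rejects will show whether any express only in the seedling. Among the positive endosperms, I'll call those with glowing seedlings a and those with dark seedlings b. An envelope of N viable grains is then worth N × a/(a+b) usable plants. Even thirty agreements out of thirty leaves a 95% upper failure limit near 3/30, or 10%, so I'll sow spares.

Dark seedlings will get a PCR to see whether they are carriers. I'll book time for the lines that pass and check every seedling before handing it over.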